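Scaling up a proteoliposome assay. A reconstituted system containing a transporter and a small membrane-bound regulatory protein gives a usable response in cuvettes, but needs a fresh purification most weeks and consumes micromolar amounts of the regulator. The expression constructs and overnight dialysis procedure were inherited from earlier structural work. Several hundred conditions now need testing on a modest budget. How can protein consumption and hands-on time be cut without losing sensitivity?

Check the regulator construct first. Structural constructs often lack the membrane anchor, and a micromolar requirement may reflect weak recruitment from solution. If yours is truncated, co-reconstituting the full-length protein could cut consumption substantially, though the gain depends on the protein, so compare the two before switching. Check the intact mass even if the plasmid is full length, because a terminal anchor can be clipped during production without an obvious gel shift. Either way, titrate the regulator at roughly 1, 3, 10 and 30 copies per transporter and confirm incorporation by flotation.

Then streamline the rest:

- Move to 384-well plates at 20 to 50 µL. Fluorescence usually miniaturises better than absorbance, and low-binding plates limit losses.
- Replace dialysis with Bio-Beads, using three additions over three to four hours, totalling about 30 mg wet beads per mg detergent. Compare activity and leakiness with a dialysed batch.
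- Purify one large batch and snap-freeze single-use aliquots in 10% glycerol. Test freezing the proteoliposomes too, re-extruding after thawing if transport needs sealed vesicles.
- Dispense from one vesicle pool with a multichannel pipette, and measure initial rates at the substrate concentration giving the largest regulatory effect, often near or below Km.

Before committing, run one plate with transporter-only, regulated and protein-free vesicles, aiming for a Z′ above 0.5. Repeat those controls on every plate. If the signal is too small, use half-area 96-well plates, screen in duplicate and reserve cuvettes for confirming hits.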